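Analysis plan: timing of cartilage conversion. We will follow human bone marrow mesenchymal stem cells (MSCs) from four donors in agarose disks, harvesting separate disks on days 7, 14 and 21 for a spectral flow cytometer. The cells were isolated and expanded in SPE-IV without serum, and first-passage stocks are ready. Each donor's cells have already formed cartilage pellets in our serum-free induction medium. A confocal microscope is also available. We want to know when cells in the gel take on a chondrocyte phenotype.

Medium. All time-course disks will receive 5% SPE-IV from embedding to harvest. Unmodified pellet medium can fail to keep these MSCs alive in agarose by day 10, so later harvests could describe only the few survivors. Loss of anchorage and cell contact is a possible but unproven cause. Pellets and embedded chondrocytes survive without the addition and cannot serve as survival controls.

1. We will prepare high-glucose DMEM containing 5% SPE-IV, 1% insulin-transferrin-selenium (ITS), 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Albumin-containing ITS+ will not stand in for SPE-IV, whose protective ingredient is unknown.

2. We will cast 100 µL disks of 2% low-melting agarose at 9 million cells/mL and hold them in 24-well plates. Feeding will be daily for three days and every two to four days thereafter.

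3. On day 10, we will image live/dead staining in undigested disks from each donor, including extra disks grown without SPE-IV. This check matters because the benefit rests on one laboratory's observations and the best dose is unknown.

4. At each harvest, we will digest each disk in 500 µL of 100 U/mL agarase for one hour at 37°C. Cells will receive a fixable viability dye and surface integrin α10 staining, followed by fixation, permeabilization and procollagen IIB staining.

5. The primary outcome will be the IIB-positive fraction of live cells, plotted by donor and day. Total type II collagen would include the nonchondrogenic IIA form, while α10 alone would undercount conversion.

Interpretation. About half the released cells may be dead, possibly from the release itself, so survival will be judged from the confocal images. Missing extracellular collagen at day 21 will not count as failed differentiation, because the protein may still be inside the cells.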